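When does "off" mean zero? People adapting to a rotated cursor are sometimes told to stop compensating deliberately, so that automatic learning can be measured. A fraction of their strategy probably slips through, and the larger the strategy, the more inflated the measurement.

Fly geneticists use a repressor to extinguish labelling in unwanted neurons. Some remain visible, probably where activator outweighs repressor, and their fibres are mistaken for the target's. In each case a strong drive appears to show through an imperfect block.

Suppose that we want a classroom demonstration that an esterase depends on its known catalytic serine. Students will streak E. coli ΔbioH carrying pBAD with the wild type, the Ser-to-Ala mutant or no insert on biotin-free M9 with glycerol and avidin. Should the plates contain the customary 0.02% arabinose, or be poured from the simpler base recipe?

The substitution may be another imperfect block, with induction providing the drive. Arabinose raises expression some fiftyfold, and a cell gets by on a few hundred biotin molecules. The mutant can thus complement, persuading the class that the serine is unnecessary.

Choose the base recipe, with 0.2% glycerol and 0.1 U/mL avidin. Confirm beforehand that the wild type grows well on it and the empty vector does not, adding the minimum of arabinose only if the wild type requires it. If students also try induced plates, explain that growth there alone is compatible with having lost the nucleophile.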